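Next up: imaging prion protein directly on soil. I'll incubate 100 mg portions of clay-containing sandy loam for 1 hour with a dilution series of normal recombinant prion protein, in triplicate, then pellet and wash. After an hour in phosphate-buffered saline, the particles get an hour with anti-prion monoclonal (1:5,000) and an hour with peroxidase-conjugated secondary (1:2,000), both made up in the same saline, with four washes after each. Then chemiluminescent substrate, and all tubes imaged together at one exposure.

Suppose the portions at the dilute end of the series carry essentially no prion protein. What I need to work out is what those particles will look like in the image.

Let's follow an antibody into a tube with essentially no prion protein. The soil has just spent an hour in plain saline, which blocks nothing, so our antibody meets bare clay and organic matter. Within minutes it can adsorb, much as prion protein would. The peroxidase conjugate then gets its own hour to stick, either directly or to the stranded primary.

Could that be too little to matter? Our 100 mg of loam can bind very roughly hundreds of micrograms of protein or more, and we are offering around a microgram of antibody or less. Much of it should bind, and saline washes remove clay-bound protein poorly. Adsorption and humic material may reduce peroxidase activity, but chemiluminescence needs only a small active fraction. When substrate arrives, we should still have working enzyme on the particles.

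So we should expect those particles to glow, possibly about as brightly as the loaded ones, flattening the series and falsely suggesting prion protein. We need to block after prion binding, for example with milk or albumin, and keep blocker and a little Tween in the antibody solutions. Then we run prion-free soil with both antibodies, secondary alone and substrate alone, and trust only signal above those backgrounds.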